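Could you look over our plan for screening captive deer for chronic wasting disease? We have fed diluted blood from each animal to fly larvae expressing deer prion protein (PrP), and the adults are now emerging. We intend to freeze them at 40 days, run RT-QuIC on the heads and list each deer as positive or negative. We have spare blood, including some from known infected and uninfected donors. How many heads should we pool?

Keep the flies alive and measure climbing and survival. Infected brain produces seeding in fly heads, but infected blood hastens decline and death without detectable seeding, so your plan would miss infected deer.

Run samples and matched infected and uninfected blood in both PrP flies and non-PrP flies sharing the driver. Fit each vial's climbing score against age. Call a sample presumptively positive when only PrP flies decline significantly faster than with uninfected blood. Earlier death supports this, and negative fly RT-QuIC cannot overrule it. Evidence is limited, so confirm positives independently in donor material.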